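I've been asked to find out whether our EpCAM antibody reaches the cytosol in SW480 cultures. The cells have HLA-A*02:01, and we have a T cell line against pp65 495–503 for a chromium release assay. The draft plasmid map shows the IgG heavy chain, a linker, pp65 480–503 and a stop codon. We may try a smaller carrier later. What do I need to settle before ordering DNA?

The stop codon has to move. As drawn, the epitope has its native upstream flank and forms the very end of the protein. That fusion loads surface MHC-I without going inside, so I could get chromium release with no delivery whatever. Whether the intact protein or a cleavage product is responsible remains an open question, but I don't need the answer to fix it.

I'll encode 480–516. On an IgG heavy chain, this 13-residue native tail stops outside loading and makes display depend on cytosolic processing, with killing similar to what free peptide gives.

Could I use a smaller insert? A tail of less than about seven residues gives no display at 37 °C, and neither does the minimal epitope placed directly on the linker. Either would make a good antibody look useless. I'll also keep all 15 upstream residues, which work, though they haven't been shown to be the ideal number.

For the assay, I'll include free 495–503 to confirm killing, plus unfused IgG and a tailed, escape-deficient IgG as negatives.

The smaller carrier would take me beyond the established case, so it gets the same tail and its own check. I'd give SW480 cells 4 µM fusion, bare carrier or minimal peptide for 3 hours at 4 °C, then stain cold for peptide–MHC. No staining with peptide means I repair the assay. More staining with fusion than with carrier means I alter the tail.

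Otherwise I'd go on to chromium release at 37 °C, at our real dose, against an escape-deficient counterpart, since T cells can notice what staining overlooks. Killing with the fusion alone means I keep it. Killing with both means a redesign, and killing with neither sends me to look at delivery and processing.

Today I'm ordering the IgG with 480–516.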